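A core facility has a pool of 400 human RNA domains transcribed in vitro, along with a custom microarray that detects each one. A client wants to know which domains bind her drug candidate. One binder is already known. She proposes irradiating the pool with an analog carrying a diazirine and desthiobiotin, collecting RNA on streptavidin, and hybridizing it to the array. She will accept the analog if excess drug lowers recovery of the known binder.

**1. Why could her analog pass that test and still give a misleading array?**

Competition shows that the drug portion reaches its site, but says nothing about how much else is captured. Desthiobiotin or its linker appears to contact RNA weakly, and light locks those contacts in. Unrelated domains then brighten along with the binder. This happens before detection, so an array is exposed to it just as sequencing is.

**2. How should the facility prepare the samples?**

It should add the tag only after irradiation, accepting a loss of about half the material.

- Make a diazirine probe with a small terminal alkyne, and a matched version without the drug.
- Incubate each with 5–10 µg of refolded RNA for 30 minutes, saving an input aliquot.
- Irradiate at 365 nm for 15 minutes and ethanol-precipitate.
- React with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate at 37 °C for one hour, then reprecipitate.
- Denature and bind to streptavidin beads for one hour. Wash twice each with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
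- Elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA, and column-purify.

**3. What would make the results convincing?**

Titrate from 10 to 100 µM and assay the known binder and two unrelated domains by RT-qPCR. With f as the fraction saved, percent input = 100 × f × 2^(Ct_input − Ct_pulldown). Select the dose with the best ratio of binder to unrelated recovery. The drug-free probe should capture almost nothing, and excess drug should lower only the binder.

Then compare triplicate arrays with drug-free probe arrays, and confirm hits by competition. These checks matter because the tag effect is documented for only one ligand–riboswitch pair in bacterial RNA.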